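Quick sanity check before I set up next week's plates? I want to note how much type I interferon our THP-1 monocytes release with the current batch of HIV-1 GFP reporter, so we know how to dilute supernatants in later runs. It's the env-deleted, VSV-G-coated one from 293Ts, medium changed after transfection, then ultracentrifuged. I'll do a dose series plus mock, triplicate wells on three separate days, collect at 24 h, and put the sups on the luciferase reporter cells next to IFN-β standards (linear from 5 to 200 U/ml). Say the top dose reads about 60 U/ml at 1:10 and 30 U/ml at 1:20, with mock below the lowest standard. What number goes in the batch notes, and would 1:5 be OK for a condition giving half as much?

Put down about 600 U/ml (IFN-β equivalents) for the top dose at 24 h, and yes, 1:5 is fine for a condition giving half as much.

Your two dilutions agree, since 60 × 10 and 30 × 20 both give 600. Both readings sit inside the linear range, and the signal halving with dilution argues against saturation or appreciable interference from the supernatant. A sample at 300 U/ml diluted 1:5 should read about 60 U/ml, comfortably between 5 and 200. That dilution covers roughly 25 to 1,000 U/ml in the neat supernatant. Note the batch, vector dose and spread across the three days, and record mock as below the quantification limit.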